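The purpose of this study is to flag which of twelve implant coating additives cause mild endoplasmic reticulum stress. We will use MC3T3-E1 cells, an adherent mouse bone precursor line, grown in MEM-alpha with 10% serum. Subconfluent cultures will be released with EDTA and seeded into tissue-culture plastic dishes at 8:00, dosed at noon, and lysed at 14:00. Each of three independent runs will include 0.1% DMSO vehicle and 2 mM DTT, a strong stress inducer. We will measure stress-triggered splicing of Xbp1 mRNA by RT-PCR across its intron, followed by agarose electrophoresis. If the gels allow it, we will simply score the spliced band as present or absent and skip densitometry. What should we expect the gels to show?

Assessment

Unstressed cells still splice some Xbp1, because IRE1 responds to the ordinary load of protein folding. MC3T3-E1 cells secrete collagen and are unlikely to be an exception. Both forms of the transcript share the same primers, so if even 5 to 10% is spliced, an endpoint PCR yielding 200 nanograms would put 10 to 20 nanograms in the lower band, which is readily visible. Its presence would then depend more on cycle number and exposure than on treatment.

The schedule could raise that background. At lysis the cells will be only six hours past calcium chelation, detachment and a change of medium, and will still be spreading and rebuilding matrix. Those disturbances may transiently increase splicing, by an amount that could rival a mild additive effect. DTT would give a convincing positive regardless, so it would not show that weak responses can be distinguished.

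The vehicle is a much smaller concern, since 0.1% DMSO is generally well tolerated and is matched in the control. Band separation is also manageable. The intron is 26 nucleotides long, which a short amplicon on roughly 3% agarose will resolve. Hybrids of the two products may run as a slower extra band, but would not create a false band at the spliced position.

The gels will most likely show both bands in the vehicle lanes, a predominantly spliced product with DTT, and both bands in shifting proportions with the additives. A visible vehicle band is more likely than not, though the contribution from replating is less certain. Scoring presence or absence therefore risks flagging all twelve additives, or missing mild ones if exposure is reduced until the control looks blank. Seed the cells at least a day before dosing, and keep the densitometry, measuring the spliced fraction against each run's vehicle at a cycle number below saturation, where hybrids are also fewer. An additive should be flagged when that fraction rises consistently across the three runs.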